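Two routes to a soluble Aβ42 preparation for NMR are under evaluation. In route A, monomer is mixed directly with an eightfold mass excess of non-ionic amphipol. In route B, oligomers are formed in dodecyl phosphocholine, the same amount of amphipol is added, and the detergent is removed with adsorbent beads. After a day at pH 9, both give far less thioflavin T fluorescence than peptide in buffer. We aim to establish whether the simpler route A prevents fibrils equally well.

Order of assembly will be treated as the decisive variable. Route B can hold existing oligomers in a fibril-free state, whereas route A can yield extensive fibrils that scarcely light up. Polymer bound along the fibrils may obstruct the dye, although that explanation is unproven and the supporting observations are limited. Two low readings therefore cannot establish equivalence.

1. Both preparations and the fibrillated buffer control will be imaged at the same age by negative-stain electron microscopy. Glow-discharged carbon grids will receive roughly 15 μM peptide for one minute, followed by 0.75% uranyl formate.

2. Fibrils will be assessed across several fields. A route that produces them abundantly will be rejected whatever its fluorescence.

3. Amphipol will also be imaged by itself. Spheres about 5 nm wide will not be counted as oligomers, since empty polymer particles can look the same.

4. A preparation without visible fibrils will proceed to size exclusion chromatography and an NMR fingerprint to establish its identity.

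Route B remains the default unless route A passes all of these checks.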